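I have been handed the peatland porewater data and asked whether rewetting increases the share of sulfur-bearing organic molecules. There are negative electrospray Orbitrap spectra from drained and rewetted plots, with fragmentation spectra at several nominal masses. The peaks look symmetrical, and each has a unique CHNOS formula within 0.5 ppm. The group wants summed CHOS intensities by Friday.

Only five elements were allowed, so those unique formulas could conceal unresolved P, Cl or F ions that I would count as sulfur. Before summing, I will subtract every measured product mass from each precursor in its window and match the differences, within 0.2 mDa, to reference losses that include those elements. Subformula filtering must wait, because it deletes the contradictions I need. Where such losses recur more often than decoys, I will flag the peak and reassign it with more elements. Nobody knows how common this is, so I will seek higher-resolution confirmation.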